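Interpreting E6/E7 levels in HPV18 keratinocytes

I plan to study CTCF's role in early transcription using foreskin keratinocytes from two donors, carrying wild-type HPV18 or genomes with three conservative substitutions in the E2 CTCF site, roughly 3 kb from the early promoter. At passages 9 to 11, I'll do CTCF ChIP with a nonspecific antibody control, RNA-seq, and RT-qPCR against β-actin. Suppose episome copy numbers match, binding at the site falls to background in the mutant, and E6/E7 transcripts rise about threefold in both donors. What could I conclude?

Your comparison rests on the substitutions acting through CTCF, so I would first consider what else they might change. Three altered bases could create or destroy a site for another factor, and CTCF ChIP would not show that. To explain your result, though, that accidental change would have to produce most of a threefold effect on a promoter 3 kb away. That is possible, but you have made a small, targeted change and confirmed loss of the intended protein, which is well suited to acting at a distance. CTCF loss is much the simpler explanation.

The site also lies within the E2 gene, and E2 can repress the early promoter. I take conservative to mean that the encoded protein is preserved, in which case altered E2 function is not a concern, although any amino acid change would need its own test. Integration during passaging could likewise raise E6/E7 by disrupting E2. However, matched episome numbers and the same rise in two donors make that unlikely, and your RNA-seq should expose substantial virus–host fusion transcripts or loss of downstream early reads.

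Finally, both expression assays measure RNA abundance, which reflects processing and stability as well as synthesis. This limits how precisely you can describe the mechanism, but it does not undermine the increase. The RNA-seq will let you examine splice usage and confirm the change independently of β-actin.

You could reasonably conclude that the E2 CTCF site is needed for CTCF binding there and normally restrains E6/E7 expression, with its disruption raising transcript levels about threefold independently of copy number. The result supports CTCF as a repressor of HPV18 early gene expression in these keratinocytes. It does not by itself establish looping or increased initiation, which would need contact or nascent RNA measurements. Depleting CTCF, which should raise E6/E7 more in wild-type than in mutant cells, would strengthen the attribution further.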